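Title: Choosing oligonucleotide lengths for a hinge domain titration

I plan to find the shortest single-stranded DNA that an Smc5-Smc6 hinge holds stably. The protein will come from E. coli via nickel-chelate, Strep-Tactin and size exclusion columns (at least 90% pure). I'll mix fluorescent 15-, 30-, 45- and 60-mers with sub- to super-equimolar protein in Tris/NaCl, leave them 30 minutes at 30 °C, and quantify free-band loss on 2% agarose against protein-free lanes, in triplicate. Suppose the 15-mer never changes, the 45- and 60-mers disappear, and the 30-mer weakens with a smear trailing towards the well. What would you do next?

Free-band loss reports any fluorescent DNA that no longer runs at its usual position, so degradation deserves consideration alongside binding. A contaminating nuclease would need to consume the longer oligonucleotides while sparing the 15-mer, and its labelled products would generally run at or ahead of the free band. With no added magnesium, three purification steps and a smear extending towards the well, that explanation is unlikely. Without binding, there should be no such protein-dependent retardation.

The gel also demands that complexes survive electrophoresis. DNA released during the run trails behind the free band, which fits the 30-mer well. By the same logic, the unchanged 15-mer could bind too briefly to be detected, but that would not count as stable holding.

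The likeliest reading is that 30 nucleotides supports labile binding, while stable binding under these conditions begins between 30 and 45. The next step is to titrate roughly 33-, 36-, 39- and 42-mers of similar, unstructured sequence alongside the 30- and 45-mers, seeking the shortest that shifts without smearing. Fluorescence anisotropy with an unlabelled competitor chase can then confirm stability in solution, and an SDS/proteinase K lane should restore the intact free band.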